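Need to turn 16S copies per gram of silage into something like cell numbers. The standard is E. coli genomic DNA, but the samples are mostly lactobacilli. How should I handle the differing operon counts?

Divide copies per gram by about five and report the result as estimated cell equivalents. Common silage lactobacilli, including L. plantarum and L. buchneri, carry about five operons, so 1 billion copies is roughly 200 million cells.

E. coli's seven operons matter only when assigning copies to the standard: 1 ng contains about 200,000 genomes, or 1.4 million 16S copies. If your curve is in genome equivalents, multiply by seven first. If it is already in 16S copies, just divide by five.

For mixed communities with sequencing data, divide each taxon's share of the copies by its rrnDB copy number and sum the results. Report the raw copies too, and expect estimates above plate counts, since dead cells also contribute DNA.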